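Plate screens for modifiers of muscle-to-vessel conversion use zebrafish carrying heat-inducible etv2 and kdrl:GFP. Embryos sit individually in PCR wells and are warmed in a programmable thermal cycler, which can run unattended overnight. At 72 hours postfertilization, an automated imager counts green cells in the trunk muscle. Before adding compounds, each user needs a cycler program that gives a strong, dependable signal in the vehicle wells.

1. Program one 30-minute pulse at 38.5°C at 24 hours, and verify the temperature inside a well. Fast muscle is competent at roughly 22 to 30 hours.

2. Do not loop the program to boost the signal. Etv2 normally acts briefly, and although kdrl is its target, four pulses at 12-hour intervals leave essentially no ectopic GFP. One pulse gives a robust response.

3. Validate with one, two and four pulses, keeping starting and imaging ages fixed. The evidence for signal loss is qualitative, so check it on your instrument. Include equally heated siblings lacking inducible etv2 to expose heat damage.

4. Inspect intersomitic vessels and hearts. The software can report zero for both failed induction and excessive exposure, but dim native vessels and edema point toward the latter.

5. Confirm hits with lineage labels and perfusion, since few green fibers become functional vessels.

6. Choose the schedule afresh for follow-up in human cultures. They can convert during several days of continuous ETV2, so test that with and without withdrawal.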